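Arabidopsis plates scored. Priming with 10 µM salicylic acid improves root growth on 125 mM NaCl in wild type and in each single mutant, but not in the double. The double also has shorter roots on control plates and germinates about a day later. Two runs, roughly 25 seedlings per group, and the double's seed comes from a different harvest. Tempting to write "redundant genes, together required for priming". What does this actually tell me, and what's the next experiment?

The pattern fits redundancy, but so far I can only say that this batch of double mutant seed shows no detectable priming. Seed history is confounded with genotype, the seedlings were developmentally younger when primed, and roots that already grow poorly may have little room to show a benefit.

First I'll reanalyse the existing data, expressing growth on salt relative to each genotype's matching salt-free control and testing the genotype by treatment interaction. Significance in wild type but not in the double isn't itself a difference. Plates are my replicates, with run as a block.

The next experiment is a stage-matched transfer. I'll stratify for three days, sow the double a day early, and prime seedlings of similar root length with SA or mock. Then I'll move them to 0, 75, 100 and 125 mM NaCl, mark the tips and measure new growth after five days, with at least four plates per condition across each of three runs. If priming returns, stage or stress severity explains the result. If it stays absent at a dose that inhibits the double as much as 125 mM inhibits wild type, the defect looks real.

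Meanwhile I'll grow all four genotypes together for matched seed, since that takes longest. Repeating the result with that seed, plus rescue by either gene or an independent double, would justify "redundantly required".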